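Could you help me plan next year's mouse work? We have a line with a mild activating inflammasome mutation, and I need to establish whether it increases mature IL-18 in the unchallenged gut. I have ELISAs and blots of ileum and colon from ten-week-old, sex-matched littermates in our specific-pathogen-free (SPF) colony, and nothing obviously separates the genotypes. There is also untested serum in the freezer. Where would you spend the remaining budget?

Most people would add mice or co-house them more strictly. Neither removes the IL-18 that normal gut bacteria induce, which can be plentiful enough to conceal your mutation. I would spend the money on germ-free animals, because wild types then have very little intestinal IL-18 while mutants may keep producing it.

Assay that serum first, as an elevation would help justify the cost. Then have heterozygous embryos transferred into germ-free foster mothers, and intercross the offspring in isolators monitored by culture and 16S PCR. Allow several months.

Harvest age- and sex-matched homozygotes and wild types from both the germ-free and SPF colonies. Measure IL-18 per milligram of whole ileum and colon in one run. For each segment, subtract the SPF genotype difference from the germ-free one and test that interaction. Claim increased maturation only if the 18 kDa band is stronger too.

This approach has narrow support, so confirm that your wild-type levels really drop. Keep the SPF groups, since some mutations may need microbial ligands to act.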